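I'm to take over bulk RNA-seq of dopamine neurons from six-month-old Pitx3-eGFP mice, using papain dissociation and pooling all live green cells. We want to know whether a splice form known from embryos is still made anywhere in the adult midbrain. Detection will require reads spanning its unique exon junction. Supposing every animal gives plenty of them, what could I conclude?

Genomic DNA is the obvious worry, but it wouldn't supply reads across a spliced junction.

I'm more struck by our naming a pool after one label. Labels often reach extra cell types, whose properties then get assigned to the intended one. The 12-kb Crx-Cre driver, used to delete genes in photoreceptors, also acts in pigment epithelium and brain, which probably explains some defects blamed on photoreceptors.

My pool will be mixed too. Pitx3 marks neurons low in dopamine transporter, about half of them non-dopaminergic, and isolation can take them from a tenth of labelled cells to a majority. To assign this transcript to dopamine neurons, I'd need a second identifier and a comparison with sections.

But our question says "anywhere in the adult midbrain". Every candidate source is an adult midbrain cell, so no change in the mixture could make a positive answer false. I'll sort on GFP as planned and, if the reads appear, report that the splice form persists in adult midbrain.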